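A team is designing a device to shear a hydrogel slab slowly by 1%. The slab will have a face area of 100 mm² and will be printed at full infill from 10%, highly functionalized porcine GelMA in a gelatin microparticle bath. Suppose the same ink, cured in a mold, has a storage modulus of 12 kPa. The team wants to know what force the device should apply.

**Which modulus belongs in the calculation?**

The calculation needs the printed slab's own storage modulus, G′. GelMA printed in this kind of bath is more than ten times softer than its castings, even at full infill, and swells about twice as much. Dividing by 15–20 gives a provisional 600–800 Pa.

**What force follows, and what would the cast value do?**

For a mainly elastic gel, force equals G′ × strain × area. Taking 800 Pa gives 800 × 0.01 × 0.0001 m², or 0.8 mN. The cast value gives 12 mN, which would shear the print by roughly 15% if its response stayed linear.

**How should the final force be set?**

Measure prints from about three batches after bath removal, beside castings matched for batch, thickness, light exposure and rinsing. Use 8 mm punches between sandpaper-faced parallel plates at 37 °C, 1% strain and 0.1 rad/s. The team should design for forces around a millinewton and calculate the final setting from the measured print modulus and swollen face area.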